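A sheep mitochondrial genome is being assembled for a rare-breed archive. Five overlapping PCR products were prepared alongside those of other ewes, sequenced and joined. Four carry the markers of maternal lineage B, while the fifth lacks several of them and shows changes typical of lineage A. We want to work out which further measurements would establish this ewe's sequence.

Since mtDNA does not recombine, one ewe supplies one lineage. Each product, however, travels in its own tube, so lineages switching at product boundaries suggest two animals.

Either the fifth product is foreign or, less often, the other four are. If those four are foreign, repeating the fifth reproduces it perfectly while the genome remains wrong.

It follows that you must re-amplify both the whole fifth fragment and at least one other containing lineage markers, using the original DNA. If the fifth becomes B and the other stays B, replace the fifth. If the fifth holds and the other becomes A, resequence everything.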